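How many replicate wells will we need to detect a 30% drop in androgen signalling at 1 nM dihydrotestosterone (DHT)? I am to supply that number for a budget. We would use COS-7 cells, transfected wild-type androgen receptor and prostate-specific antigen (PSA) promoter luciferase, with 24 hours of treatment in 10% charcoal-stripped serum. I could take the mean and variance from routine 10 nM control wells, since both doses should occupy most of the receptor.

Those wells could overstate my induction tenfold or more, leaving the experiment underpowered. In this COS-7 system, the PSA reporter is strongly induced at 10 nM but scarcely at 1 nM. GRE2-TATA-Luc, which carries two hormone response elements, gives around 25-fold at 1 nM. Because other labs' results are mixed, I will first measure both constructs here with vehicle and 0.1, 1 and 10 nM DHT. If the pattern holds, I will budget for GRE2-TATA-Luc, calculating replicates from its own vehicle and 1 nM means and variances.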